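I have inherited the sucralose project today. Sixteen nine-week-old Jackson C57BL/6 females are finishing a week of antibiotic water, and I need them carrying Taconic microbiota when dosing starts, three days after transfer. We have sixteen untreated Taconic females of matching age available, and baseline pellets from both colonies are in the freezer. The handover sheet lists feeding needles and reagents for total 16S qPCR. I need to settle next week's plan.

Ordinarily I would gavage, but that takes about a week, so sucralose would hit an incomplete community. Giving each recipient her own Taconic cage mate should get me there in about a day. I will pair them after a day's washout and leave them together. Copy numbers bounce back regardless of transfer, so I will sequence on days one and three to see whether donor variants have replaced native ones. Any reciprocal experiment gets its own pilot. Antibiotics do not ensure gavage works both ways, and I cannot presume pairing does either.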